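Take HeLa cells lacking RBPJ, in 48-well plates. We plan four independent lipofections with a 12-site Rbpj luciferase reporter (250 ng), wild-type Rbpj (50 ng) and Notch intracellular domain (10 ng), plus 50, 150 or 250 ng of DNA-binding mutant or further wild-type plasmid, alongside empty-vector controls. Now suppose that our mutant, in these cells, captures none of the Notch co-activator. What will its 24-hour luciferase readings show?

We expect the mutant series to be flat, matching wild-type Rbpj plus Notch intracellular domain with empty vector. A mutant that cannot bind DNA would ordinarily inhibit by drawing Notch away from promoter-bound Rbpj. If it captures none, it competes for neither the co-activator nor the reporter sites.

Could adding up to 250 ng of plasmid lower the signal anyway, by competing for delivery or expression machinery? Filling every mix to the same DNA total with the matching empty vector accounts for most of that, and any remaining burden from making the protein should be modest. Extra wild-type Rbpj is a different matter, because molecules without Notch can occupy the reporter and recruit co-repressors. That series may fall, but our mutant cannot act by this route.

The straightforward prediction holds. At 24 hours, we should see about 100% of the activated empty-vector control at 50, 150 and 250 ng of mutant, within transfection scatter and well above the signal without Notch.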